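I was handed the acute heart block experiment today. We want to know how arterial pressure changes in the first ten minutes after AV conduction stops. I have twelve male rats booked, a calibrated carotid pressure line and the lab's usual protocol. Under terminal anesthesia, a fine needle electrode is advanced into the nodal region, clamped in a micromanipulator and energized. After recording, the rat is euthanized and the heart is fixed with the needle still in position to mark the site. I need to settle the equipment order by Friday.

Does the electrode need changing? I know that needles are a poor bet when rats must recover with chronic block. Current makes the metal stick to the myocardium, and pulling it free tears a hole that often bleeds fatally. For that job I would hold a smooth, blunt 0.8 mm wire against the surface between the fat pad and aorta.

But that tear happens on withdrawal, and our needle stays put until the heart is fixed. Nobody pulls it from a beating heart, so this gives me no reason to redesign the procedure. The needle also supplies the position marker we want.

I will order the usual electrodes and follow the protocol. I will record baseline pressure, insert the needle clear of the aorta, clamp it and apply current. Once P waves dissociate from a slow, regular escape rhythm, I will record for ten minutes. Labs report uneven success with nodal ablation, so in the first animals I will check that block holds throughout and the field stays dry.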